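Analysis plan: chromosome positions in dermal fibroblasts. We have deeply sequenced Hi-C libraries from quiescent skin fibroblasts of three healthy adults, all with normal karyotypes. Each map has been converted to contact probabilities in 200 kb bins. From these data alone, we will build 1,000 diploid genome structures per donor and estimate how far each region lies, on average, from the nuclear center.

We will add interchromosomal contacts in descending stages to a probability of 0.002, alternating contact assignment and coordinate optimization until each stage converges. Stopping at 0.008 would still distort radial positions. Although a contact at 0.002 occupies only two of 1,000 structures, such contacts are numerous enough to position chromosomes collectively, so nearness to the sampling limit will not be grounds for exclusion. Because support for this cutoff comes only from idealized simulations, we will check the resulting positions against lamin DamID data withheld from fitting.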